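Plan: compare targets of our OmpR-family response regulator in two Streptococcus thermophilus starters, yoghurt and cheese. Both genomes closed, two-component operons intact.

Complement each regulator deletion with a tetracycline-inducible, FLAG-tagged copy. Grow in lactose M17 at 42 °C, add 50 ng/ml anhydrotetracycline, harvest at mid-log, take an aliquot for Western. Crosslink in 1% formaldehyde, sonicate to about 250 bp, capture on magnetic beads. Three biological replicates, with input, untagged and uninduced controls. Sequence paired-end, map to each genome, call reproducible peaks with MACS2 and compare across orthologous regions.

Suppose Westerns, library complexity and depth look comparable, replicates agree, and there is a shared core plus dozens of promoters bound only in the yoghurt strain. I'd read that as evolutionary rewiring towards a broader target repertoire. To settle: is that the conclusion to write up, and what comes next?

A shared core with extra peaks in just one strain makes me ask how much binding-competent regulator each cell contains. Comparable depth, complexity and replicate agreement argue against a simple sensitivity difference. Closed genomes and orthologous comparisons limit mapping artefacts, untagged controls address bead background, and matching Westerns make unequal induction unlikely.

However, a Western counts total protein, whereas OmpR-family regulators generally bind much better once phosphorylated. As a rough illustration, a thousand molecules in a cell of one femtolitre give about 2 µM. If 5 percent are phosphorylated in one strain and 50 percent in the other, the active concentrations are 0.1 and 1 µM. A strong site with an effective dissociation constant of 10 nM is over 90 percent occupied in both. A weak site at 1 µM goes from about 9 to 50 percent. That produces your shared core and dozens of extra promoters without any change in which sequences the regulator can recognize, although experimental results are mixed on whether phosphorylation differences between strains shift peak lists in this way.

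Could activation differ that much here? Intact operons do not guarantee equal sensor activity, and induction raises regulator abundance without supplying its signal. Yoghurt and cheese starters can consume lactose and acidify M17 at different rates, so mid-log cultures may differ in pH, envelope stress and acetyl phosphate. Phosphorylation can respond within minutes, and a consistent physiological difference would reproduce across all three replicates.

I would write this up as strain-dependent binding under these conditions, because I think there is a substantial risk of mistaking unequal activation for rewiring. Next, I would measure the phosphorylated fraction at harvest with Phos-tag Westerns, keeping samples cold and unboiled. I would then repeat the ChIP with activation matched, for example using the same verified constitutively active variant in both strains. If the cheese strain gains the missing peaks, activation probably explains the difference. If they remain specific to yoghurt, rewiring becomes a much safer interpretation.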